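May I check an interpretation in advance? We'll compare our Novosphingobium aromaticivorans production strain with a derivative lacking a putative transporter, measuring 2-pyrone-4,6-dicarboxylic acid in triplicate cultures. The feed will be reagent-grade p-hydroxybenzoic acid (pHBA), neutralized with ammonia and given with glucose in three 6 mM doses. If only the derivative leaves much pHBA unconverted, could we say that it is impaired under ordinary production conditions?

With any neutralized feed, I first ask how much base went in per mole of substrate, because stray acids raise the cation load and a stressed strain can look defective. Oil extracted from poplar liquor at pH 2 can demand around four ammonium per pHBA, apparently for that reason. Hence the advice to extract such liquor at pH 5.5 and back-extract into water.

Your pHBA is pure, though, so the ratio is 1. The feed contributes 18 mM ammonium, far below the roughly 100 mM where trouble starts, and even all three doses together leave pHBA under 20 mM. These are conditions in which conversion normally goes well.

So yes, that result would show that the derivative is impaired. Neutralize directly with ammonia and run the comparison as planned.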